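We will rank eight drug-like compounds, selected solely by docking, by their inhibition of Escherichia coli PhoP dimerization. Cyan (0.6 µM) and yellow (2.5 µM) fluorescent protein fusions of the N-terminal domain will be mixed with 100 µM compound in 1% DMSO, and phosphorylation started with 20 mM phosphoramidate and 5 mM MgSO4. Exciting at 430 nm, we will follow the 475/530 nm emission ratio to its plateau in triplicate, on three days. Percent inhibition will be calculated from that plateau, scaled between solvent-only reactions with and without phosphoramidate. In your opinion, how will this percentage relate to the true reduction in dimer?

Let's start with what moves our ratio. Dimerization brings cyan and yellow together, so 475 nm emission falls relative to 530 nm. Only some dimers pair the two colours, and transfer is incomplete, so our whole window is probably a modest ratio change, roughly tens of percent.

Now we add compound at about 170 times the donor concentration. Docking tells us nothing about optical behaviour and often selects conjugated aromatics. Absorbing the excitation light largely cancels in the ratio, but unequal absorption of the two emissions does not. An effective absorbance difference of just 0.05 shifts the ratio by about 11%, which could be half our window. Even weak compound fluorescence can compete at this excess.

Our solvent-only controls contain none of these effects, so we would score them as changes in dimer. Emission near 475 nm would mimic inhibition, while absorption there, or emission near 530 nm, would hide it. Colourless, nonfluorescent compounds should read fairly, but we cannot assume that all eight qualify, and one or two offenders would scramble the ranking.

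So the percentage will mix true inhibition with a compound-specific optical error, potentially giving values below zero or above 100%. We should run each compound with and without phosphoramidate, subtract compound-only blanks from each channel, and correct for attenuation using the fluorescent proteins alone with compound. We then compare each corrected phosphorylation-induced change with the solvent's, and confirm hits by a method such as size-exclusion chromatography.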